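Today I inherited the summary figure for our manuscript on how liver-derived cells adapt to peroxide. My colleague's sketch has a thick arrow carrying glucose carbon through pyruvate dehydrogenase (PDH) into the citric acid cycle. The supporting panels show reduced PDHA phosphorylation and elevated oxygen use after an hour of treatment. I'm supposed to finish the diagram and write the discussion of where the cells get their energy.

Dephosphorylated PDH can still be inhibited. Peroxide reversibly oxidizes three cysteines on the DLAT subunit, and that can win out over phosphate removal. Oxygen use can rise anyway as cells draw on glutamine. So the glucose arrow probably ought to be thinner, and neither panel justifies thickening it.

I need three things before drawing. Most important is a direct PDH rate, corrected for protein, from treated and control mitochondria. I'll preserve their state with phosphatase inhibitors and leave out reducing agents, which could make an inhibited sample look normal. Second, I want a five-to-ten-minute carbon-13 glucose pulse, with labeled citrate over labeled pyruvate as my index of flux. Third, I want paired oxygen traces with glutaminase working and blocked. If peroxide lowers respiration once it is blocked, glutamine earns the thick arrow.

Other groups' findings are inconsistent, so these checks have to decide the picture for our cells. For now, my draft will say: "PDHA phosphorylation declined, but we have not measured PDH activity, which DLAT oxidation may have reduced."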